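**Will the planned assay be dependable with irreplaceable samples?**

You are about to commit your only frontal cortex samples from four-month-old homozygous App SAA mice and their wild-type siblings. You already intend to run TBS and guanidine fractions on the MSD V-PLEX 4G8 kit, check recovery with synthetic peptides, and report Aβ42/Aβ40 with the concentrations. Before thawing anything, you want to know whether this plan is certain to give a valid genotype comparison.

**What to expect.** You can rely on the kit choice. It detects both peptides in both fractions, including the mouse Aβ in controls. In this knock-in tissue it also offers greater sensitivity than the 6E10 kit, notwithstanding the Arctic change in the 4G8 epitope, although you should not count on any particular fold gain. Homozygotes give lower Aβ40 readings and higher ratios, while their Aβ42 reads higher in the insoluble fraction and unchanged in the soluble one.

**What is not guaranteed.** Good sensitivity does not establish that Arctic and mouse peptides are detected equally, so the absolute comparison depends on your recovery check. The ratio removes any detection bias that affects Aβ40 and Aβ42 alike.

**Action.** Do the check first, using a small pool of extract. Leave one portion unspiked, and give the others equal doses of synthetic Arctic or mouse Aβ40 and Aβ42. If the readings rise equally, compare concentrations directly. If they do not, your first option is to calibrate each genotype against its corresponding peptides. Keep the 4G8 kit and proceed as planned.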